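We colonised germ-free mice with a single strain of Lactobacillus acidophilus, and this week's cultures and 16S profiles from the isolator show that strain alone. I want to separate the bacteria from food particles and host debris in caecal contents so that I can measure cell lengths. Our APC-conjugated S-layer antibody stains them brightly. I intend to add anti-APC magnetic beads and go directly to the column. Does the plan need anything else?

Magnetic capture collects each labelled cell together with whatever is stuck to it. In a mixed community, that can include other bacterial species, which is the reason for a short trypsin digestion between bead binding and the column. Your mice carry only one strain, so there is no second species to release. Go ahead with your plan.

Suspend the contents and strain out coarse material. Stain for 15 minutes at room temperature and wash at 13,000 × g for 5 minutes. Take up the pellet in 100 µL PBS containing 2 mM EDTA and 3% heat-inactivated fetal bovine serum, add 10 µL beads, and leave for 15 minutes at 4 °C. Wash again, apply to a conditioned column in the magnet, and rinse three times with separation buffer. Elute off the magnet in 500 µL.

Look for fluorescent cells in the flow-through to judge your losses. When imaging the eluate, measure only rods with clear surface staining, since food particles can autofluoresce.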